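Anyone culturing cells might assume that once they have attached, they are ready to use. Yet replated MC3T3-E1 bone precursors turn on a stress signal for hours, possibly because spreading stretches their membranes. They need a day to settle.

A cytometrist might similarly consider tissue digestion harmless. But cells released from mouse dura, a covering of the brain, reportedly survive subsequent stimulation poorly, perhaps because they are already stressed. Both preparations leave an aftermath that overlaps the assay.

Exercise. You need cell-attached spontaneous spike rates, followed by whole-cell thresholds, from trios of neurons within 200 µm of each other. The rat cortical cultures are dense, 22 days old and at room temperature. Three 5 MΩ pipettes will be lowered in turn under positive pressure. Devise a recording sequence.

Solution. Each placement disturbs a connected population, and disturbed cells take time to resume normal behaviour. Sealing stands in for replating or digestion, and the firing measurements for the assay. Early readings would make the neurons seem too excitable. Dura can be stimulated before digestion, but recording cannot precede sealing, so borrow the bone cells' rest period.

Its length is particular to these neurons. Approach and sealing mechanically evoke a calcium wave, leaving responding neighbours more excitable for minutes despite normal input resistance. Make all three seals first, using the lowest pressure that keeps the tips clean. Wait ten minutes, and at least five, after the last approach, counting failures. Exclude that interval from spontaneous rates as a precaution. Then log spikes, break in and run current steps.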